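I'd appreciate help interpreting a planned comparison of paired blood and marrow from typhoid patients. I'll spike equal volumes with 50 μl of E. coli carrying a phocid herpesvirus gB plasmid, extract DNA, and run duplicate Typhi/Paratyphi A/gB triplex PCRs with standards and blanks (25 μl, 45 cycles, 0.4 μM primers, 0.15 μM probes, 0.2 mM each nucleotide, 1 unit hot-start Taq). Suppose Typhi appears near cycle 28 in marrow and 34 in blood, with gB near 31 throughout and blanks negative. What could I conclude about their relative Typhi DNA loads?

You could conclude that the marrow contains substantially more Typhi DNA per unit volume than the paired blood, roughly 50 to 60 times as much. Six cycles corresponds to 64-fold at perfect efficiency and about 47-fold at 90% efficiency. Your standard curve will give the appropriate conversion.

The comparison is fair because you start with equal volumes, and gB appears near cycle 31 in both specimen types, indicating similar recovery and no appreciable difference in inhibition. Negative blanks argue against contamination as the source of the later blood signal.

In blood, gB crosses threshold three cycles before Typhi, so it is reasonable to ask whether it uses up shared reagents and exaggerates the gap. Competition mainly matters when one target is in great excess and reaches plateau well before the other becomes detectable. A three-cycle lead is only about eightfold. Each target also has its own primers, and even complete conversion of 0.4 μM primers into a typical 100 base pair product would consume only about a tenth of the nucleotides. Your marrow reactions provide a useful check on polymerase competition too. There, Typhi leads gB by the same three cycles, yet gB still appears at 31, just as it does when it leads in blood. Competition is therefore very unlikely to account for a meaningful part of a six-cycle difference.

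A signal at cycle 34 may represent only tens of copies or fewer, so the blood duplicates will scatter more than the marrow duplicates. An uncertainty of half a cycle changes the ratio by about 1.4-fold, which leaves the conclusion intact. Calculate copies per millilitre for each specimen, then report the marrow-to-blood ratio for each patient as an approximate difference in Typhi DNA load.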